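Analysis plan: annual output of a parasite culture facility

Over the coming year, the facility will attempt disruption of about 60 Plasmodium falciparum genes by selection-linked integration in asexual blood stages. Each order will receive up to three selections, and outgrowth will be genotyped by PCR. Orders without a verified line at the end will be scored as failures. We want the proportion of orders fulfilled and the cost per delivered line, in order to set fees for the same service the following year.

An order yields a line when the construct integrates, the resulting parasites grow through selection, and genotyping confirms the disruption. An order can come up empty because the gene is essential, but the technique also fails for some dispensable genes, even after repeated selections.

That mixture matters when empty cultures are used to decide which genes the parasite needs. Where few targets are essential, most failures can be dispensable genes, and each must stay undetermined until a verified knockout resolves it. Here, the quantity of interest is delivery under a fixed protocol. An unfilled order uses resources and delivers no line whatever the reason, so scoring it as a failure is correct. Conditional knockouts would change neither the count nor the money spent on it.

The analysis will therefore proceed in the ordinary way.

1. The unit will be the order, with one gene per order. Repeat selections will add to its cost without counting as separate observations.

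2. An order will count as fulfilled when a growing line shows both integration junctions and no wild-type locus. All other completed orders will count as not fulfilled.

3. Analysis will begin once every order placed during the year has finished its allotted selections, so that quick successes are not overrepresented.

4. The fulfilment proportion will be p = k/n, where k is the number fulfilled and n is the number attempted. It will be reported with a 95% Wilson interval.

5. Labour, media, red cells, drugs and genotyping will be summed across all orders, including unsuccessful ones, to give the total cost C. Cost per order will be C/n, and cost per delivered line will be C/k. An interval for the latter will come from resampling whole orders.

6. Records will describe each outcome as "line delivered" or "no line recovered".

We will retain every failed order in the calculation and base next year's fee per delivered line on C/k.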